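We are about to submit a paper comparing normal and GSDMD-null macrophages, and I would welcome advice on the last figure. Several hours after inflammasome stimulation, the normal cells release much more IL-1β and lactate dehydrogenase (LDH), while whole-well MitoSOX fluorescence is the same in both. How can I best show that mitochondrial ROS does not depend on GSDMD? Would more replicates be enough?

Your unequal LDH release means that fewer normal cells remain to produce that equal fluorescence, so each may be brighter. More replicates cannot fix this. Rerun both genotypes with and without 5 mM glycine, added an hour before stimulation and maintained through reading. It prevents bursting while GSDMD pores keep working. Confirm that LDH release now matches, easing the stimulus if necessary, then compare fold changes over corresponding unstimulated wells. Higher signal emerging in protected normal cells would indicate a masked GSDMD contribution. Supporting evidence is sparse, which makes your LDH check essential.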